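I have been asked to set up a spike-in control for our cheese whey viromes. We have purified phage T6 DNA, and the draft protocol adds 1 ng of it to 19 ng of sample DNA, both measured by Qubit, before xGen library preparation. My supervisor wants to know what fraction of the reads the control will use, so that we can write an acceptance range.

My first thought is 5%, but T6 has glucosylated hydroxymethylcytosine, like T4. Qubit appears to under-read such DNA about threefold, so I would really be adding around 3 ng. Single-stranded ligation, which xGen uses, recovers it fairly well. I would fear severe loss with multiple displacement amplification instead.

I therefore expect 3/(3 + 19), about 14%, or roughly two to three and a half times nominal. That factor rests on limited T4 evidence, so I will check it by dividing our clean stock's absorbance-to-Qubit concentration ratio by that of unmodified DNA.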